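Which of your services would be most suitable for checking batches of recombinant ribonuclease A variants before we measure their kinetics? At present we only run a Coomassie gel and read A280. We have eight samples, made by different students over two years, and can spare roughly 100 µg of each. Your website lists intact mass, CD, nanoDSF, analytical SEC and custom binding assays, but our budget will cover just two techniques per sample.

I would choose intact mass and nanoDSF. Together they tell you whether each sample is the intended protein and whether it is folded, which your gel and A280 cannot.

Intact mass catches most wrong variants, unexpected N-terminal residues, clipping and oxidation. Run unreduced at high resolution, it also checks for the 8 Da loss from four disulfides. It cannot show correct pairing, and may miss deamidation, which adds only 1 Da.

NanoDSF complements this because scrambled RNase A lacks the normal melting transition, around 62 °C for wild type near neutral pH. It also flags variants that are partly unfolded at your assay temperature. RNase A has no tryptophan, so we would rely on its weaker tyrosine signal and should try wild type first. If that is poor, a CD melt is the best substitute.

Allow about 10 µg for mass and 30 µg for duplicate melts at roughly 1 mg/mL, all in the same buffer. Please include expected sequences, storage histories and a trusted wild type.

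SEC would be the better second technique if batches were lyophilised from acetic acid, which promotes RNase A dimers. Binding assays would add little here unless they titrate active sites. Before the kinetics, recalculate extinction coefficients for any variants that alter tyrosine or add tryptophan, because concentration errors pass straight into kcat.

A normal melting temperature can still hide a misfolded fraction, which lowers apparent kcat. That fraction may vary if the students used different codon versions, expression temperatures or refolding methods, so confirm important differences by remaking wild type and variant side by side from the same gene background.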